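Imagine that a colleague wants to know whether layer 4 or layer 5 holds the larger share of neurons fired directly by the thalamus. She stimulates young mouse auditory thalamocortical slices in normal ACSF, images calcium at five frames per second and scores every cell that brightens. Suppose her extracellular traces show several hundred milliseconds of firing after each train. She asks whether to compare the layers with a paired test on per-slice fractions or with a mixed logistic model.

Neither analysis can answer her question from these counts. The sustained firing marks UP states, and most cells that brighten fire only within those network bursts. She would largely be comparing burst participation. Repeating the experiment with weaker shocks is unreliable, since the bursts can have a lower threshold than detectable direct spiking.

She needs new movies in ACSF containing 4 mM Ca²⁺ and 4.2 mM Mg²⁺, with phosphate and sulfate salts exchanged for chlorides. Four pulses at 40 Hz, usually at 50–100 μA, should produce layer 5 bursts trial after trial before the switch and none afterward, while the early field potential stays. She should budget slices for about five to ten times fewer responders.

The remaining danger for her comparison is unequal loss. This solution can reduce direct firing, possibly more in some cell types, and an intact field potential does not exclude that. She should follow a few short-latency cells in each layer on-cell through wash-in. If they drop out, she should restrict any laminar claim to cells that still fire under suppression. The choice of test should wait for those recordings.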